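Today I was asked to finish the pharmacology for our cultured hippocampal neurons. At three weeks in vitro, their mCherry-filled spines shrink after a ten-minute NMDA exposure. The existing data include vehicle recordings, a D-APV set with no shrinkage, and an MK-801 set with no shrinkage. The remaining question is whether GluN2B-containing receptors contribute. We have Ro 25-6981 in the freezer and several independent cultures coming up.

Can Ro 25-6981 reach the step that matters here? It misleads when spines shrink through agonist binding and the GluN2B tail without ion flow, since it can reduce current and leave that signal running. In that situation, shrinkage survives pore block, and I would need a glutamate-site competitor such as conantokin-G.

But MK-801 prevents our shrinkage. It plugs the channel while still letting agonist bind, so our response evidently needs ion flow. A drug that reduces current through GluN2B receptors is a sensible test, and I'll use the Ro 25-6981 we have.

I'll assign sister coverslips to drug or vehicle, preincubate at our usual selective concentration, and keep treatment present during the same NMDA protocol. I'll normalize background-subtracted spine fluorescence to baseline and compare volume loss, using independent cultures as replicates. Less shrinkage would support a contribution from GluN2B-containing receptors. If nothing changes, I'll check that the drug reduced NMDA current before interpreting the result, bearing in mind that the remaining current might be enough.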